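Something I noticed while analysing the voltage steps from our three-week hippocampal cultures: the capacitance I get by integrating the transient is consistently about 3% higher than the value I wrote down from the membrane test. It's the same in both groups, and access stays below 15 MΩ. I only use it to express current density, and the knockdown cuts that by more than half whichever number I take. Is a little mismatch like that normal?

Yes, that is normal, and 3% is good agreement for neurons of that age. Three-week hippocampal cells have extensive dendrites that charge more slowly than the soma, so the transient is not a single exponential. The membrane test generally assumes one compartment and uses a brief pulse, whereas integrating a longer step captures more of the slow charge and tends to give a slightly larger value. Baseline subtraction and the integration window can also shift the result by a few percent.

It has no bearing on your conclusion. An offset shared by both groups changes the absolute current densities by about 3% and cancels in the knockdown to control ratio.

I would use the integrated value for every cell, since you can reproduce it from the saved traces. Keep the step size and integration window fixed, subtract the steady-state current before integrating, and state the method in one sentence. The membrane test values are equally acceptable if they are more complete, provided you don't mix the two. When you make the figure, report capacitance and raw current for each group alongside pA/pF, so readers can see that the effect comes from the current rather than from cell size.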